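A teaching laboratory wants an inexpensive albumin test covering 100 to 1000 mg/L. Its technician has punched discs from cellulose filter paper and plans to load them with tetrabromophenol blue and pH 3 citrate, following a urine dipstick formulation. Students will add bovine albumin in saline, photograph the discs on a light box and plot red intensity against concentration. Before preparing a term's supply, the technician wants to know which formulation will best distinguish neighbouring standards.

The signal arises because albumin binds the dye and favours its blue form, which absorbs red light. Solution recipes keep the pH low so that unbound dye stays yellow. On paper, that choice can be too acidic, leaving the calibration two to three times shallower than it could be. The reason is unsettled, although a rewetted disc need not have the pH of the stock buffer.

Begin at pH 4 instead. Apply 100–250 mM citrate and 5–10 mM dye, drying each separately, since premixing costs sensitivity. In one session, calibrate in triplicate at pH 3, 4 and 5, reading the red channel at 15 minutes. Compare slope, linear range and detection limit, which is 3.3 times the standard deviation of the intercept divided by the slope magnitude. A tinted blank alone does not disqualify a formulation.

Next, vary the citrate concentration. Very strong buffer can halve the slope, while very weak buffer can shorten the linear range. Recheck the pH after any large change. These starting values rest on limited evidence, so let the local calibrations decide.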